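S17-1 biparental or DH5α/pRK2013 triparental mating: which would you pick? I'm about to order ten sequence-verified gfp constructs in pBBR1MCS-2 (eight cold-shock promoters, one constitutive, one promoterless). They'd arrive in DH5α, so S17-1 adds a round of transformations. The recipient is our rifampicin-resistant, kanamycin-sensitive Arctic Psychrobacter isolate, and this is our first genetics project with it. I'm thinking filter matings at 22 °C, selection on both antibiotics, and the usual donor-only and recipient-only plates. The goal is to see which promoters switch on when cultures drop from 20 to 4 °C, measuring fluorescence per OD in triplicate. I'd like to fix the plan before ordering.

Both donors use essentially the same RP4-type transfer machinery, so I wouldn't expect the choice to decide whether this works. Triparental mating may be less efficient, but you need only a few colonies per construct. Mating at 22 °C is a sensible compromise for an isolate that grows at 20 °C, and your single-parent plates will reveal spontaneous resistance.

What both routes assume is that the plasmid replicates once it arrives. pBBR1 earned its broad-host-range reputation mostly in mesophiles such as Bordetella, Pseudomonas and the rhizobia, where its replication protein is expressed and cooperates with the host machinery. You don't yet know that this holds in your Psychrobacter, or that the kanamycin marker is expressed well enough. Labs have had mixed results with pBBR1 in this genus, with the plain vector working in at least one strain. They may be fine, but all ten constructs share that risk, and sequence verification says nothing about it. Empty plates would look like a mating problem and could send you off changing donors when the backbone needed replacing.

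GFP carries a similar assumption from warmer organisms, where it matures quickly enough to track expression. At 4 °C maturation slows, while protein made at 20 °C persists. Your constitutive control could therefore stay bright even while newly induced GFP remains dark, making a responsive promoter look silent. That can be handled at sampling, by giving aliquots from both temperatures time to mature at 20 °C with translation blocked before reading them.

The backbone is the part that becomes expensive to change after ordering, so I'd hold the order for a week or two and mate empty pBBR1MCS-2 into the isolate using DH5α and pRK2013. Restreak the colonies, confirm that they are Psychrobacter carrying intact, recoverable plasmid, and see that they retain it through the cold shift. If they do, order all ten, use triparental mating and include the maturation step. If they don't, try a mobilisable shuttle vector with a native Psychrobacter replicon by the same route, and order only once you have a backbone that establishes.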